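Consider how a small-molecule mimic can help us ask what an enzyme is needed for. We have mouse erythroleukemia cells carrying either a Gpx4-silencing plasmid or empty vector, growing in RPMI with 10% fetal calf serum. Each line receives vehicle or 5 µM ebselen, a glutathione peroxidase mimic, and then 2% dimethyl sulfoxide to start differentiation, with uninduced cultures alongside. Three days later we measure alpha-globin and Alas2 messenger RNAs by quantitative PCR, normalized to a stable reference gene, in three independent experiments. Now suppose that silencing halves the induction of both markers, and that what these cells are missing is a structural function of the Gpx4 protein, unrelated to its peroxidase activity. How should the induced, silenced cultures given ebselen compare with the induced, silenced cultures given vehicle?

A silenced cell first encounters ebselen in medium containing serum, where much of the compound binds reversibly to albumin thiols. The portion entering the cell uses glutathione to reduce peroxides. When dimethyl sulfoxide starts differentiation, the cell may therefore have better peroxide removal, but it still lacks the Gpx4 protein required for the structural role throughout the three days.

Ebselen also reacts with protein thiols, so toxicity could conceivably depress the markers or select an unrepresentative surviving population. That would require substantial injury, which is unlikely at 5 µM in 10% serum, since toxicity generally emerges at roughly tens of micromolar. Normalization compensates for simple cell loss, and the ebselen-treated vector cultures would reveal any general interference with differentiation. Under the stated premise, there is also no peroxidase-dependent rescue for toxicity to conceal.

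The induced, silenced cultures given ebselen should therefore look essentially like those given vehicle, with alpha-globin and Alas2 induction both remaining at about half the empty-vector level. Supplying the catalytic activity cannot replace a missing structural function.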